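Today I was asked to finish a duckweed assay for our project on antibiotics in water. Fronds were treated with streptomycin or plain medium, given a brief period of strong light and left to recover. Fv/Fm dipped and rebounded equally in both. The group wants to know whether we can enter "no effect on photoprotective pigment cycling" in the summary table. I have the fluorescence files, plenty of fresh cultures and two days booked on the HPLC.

That entry needs pigment data. In leaves, streptomycin can slow the conversion of zeaxanthin back to violaxanthin after stress so mild that Fv/Fm looks just like the control. My first thought was that a nuclear-encoded epoxidase should escape a chloroplast translation inhibitor. But the action appears indirect, and the enzyme may respond to blocked photosystem II repair before any extra damage shows.

So I'll repeat the exposure with both groups and let them recover at 10–20 µmol photons m⁻² s⁻¹, since darkness would itself limit the enzyme. I'll collect fronds beforehand, at the end of the strong light, and at intervals up to four hours. Each sample gets five dark minutes and an Fv/Fm reading before I freeze it.

From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), I'll work out the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). If treated fronds reach the same peak but come down later, epoxidation is probably impaired.

The evidence in leaves is limited, and duckweed may differ. I'll use a pilot to decide how many cultures can resolve about ten percentage points. Until then, the table cell stays empty.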